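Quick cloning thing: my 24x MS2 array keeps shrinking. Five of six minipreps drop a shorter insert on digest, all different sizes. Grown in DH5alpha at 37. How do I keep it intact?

The repeats are recombining, so switch to NEB Stable or Stbl3 and grow both plates and cultures at 30°C. Retransform from your sixth prep if it's full length, or from the original stock.

Pick six to eight small colonies, since deletants often grow faster, and harvest before cultures saturate. Digest with flanking enzymes and reject anything with a faint shorter band. Make a glycerol stock of a good clone straight away, avoid serial subculturing, and recheck every large prep by digest or long-read sequencing. With Stbl3, include the kit's optional nuclease wash, as it's endA positive.

If it still shrinks, use a low-copy backbone or a less repetitive array such as MS2V5. When subcloning, cut and ligate, because PCR also drops repeats.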